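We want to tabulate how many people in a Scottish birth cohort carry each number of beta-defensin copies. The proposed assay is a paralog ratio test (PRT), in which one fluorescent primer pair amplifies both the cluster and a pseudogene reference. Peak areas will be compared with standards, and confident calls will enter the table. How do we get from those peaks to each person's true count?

**Step 1. Model the peaks.** Product comes only from templates that amplify. With a amplifiable cluster copies and two reference copies, the peak ratio is R = ka/2, where k is fixed by calibration. The estimate 2R/k therefore measures a.

**Step 2. Relate this to the true count, n.** Usually a = n. When a primer-site variant silences one copy, a = n − 1. For one pseudogene-based beta-defensin PRT, about 10% of calls in Europeans are low.

**Step 3. Consider replication.** Each result is a plus random error. Averaging shrinks the error and converges on a. A confidence filter asks whether the result sits near an integer, and n − 1 meets that test as well as n does. Five copies with one hidden are indistinguishable from four.

**Step 4. Follow this into the table.** Undercounting is more frequent at high copy numbers. Rejected calls also concentrate there, so a table of confident calls can underrepresent the upper end in two ways.

**Step 5. Add independent sites.** If one of m markers misses a copy, their simple mean falls by only 1/m. With ten markers, the deficit is a tenth of a copy, too little by itself to change the integer. With single-marker quantitative PCR, m is still 1 and nothing is gained.

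**Step 6. Turn this into a protocol.** Use multiplex ligation-dependent probe amplification (MLPA), which does recover the missed copy. Take 10 probes within the cluster and normalise to 25 single-copy reference probes. Process 30–50 samples together, alongside reference DNAs of 2, 4, 6 and 8 copies. Assign integers by clustering with a likelihood threshold of 0.6.

**Step 7. Report what was measured.** A PRT result alone supports "4 detected, 5 not excluded", and gives no grounds for raising that person to five. Budget for the extra DNA, time and expense, and build the cohort table from MLPA calls.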